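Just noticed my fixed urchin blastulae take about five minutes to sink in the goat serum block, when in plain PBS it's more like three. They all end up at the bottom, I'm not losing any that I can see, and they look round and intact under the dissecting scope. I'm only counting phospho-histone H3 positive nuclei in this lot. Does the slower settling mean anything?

No, that's normal. Serum makes the block slightly denser and more viscous than PBS, and blastulae are only a little denser than the liquid around them, so a small change noticeably slows their sinking. It won't affect your phospho-histone H3 counts.

Carry on as planned, allowing five or six minutes before each solution change in block or antibody. Leave a little liquid above the embryos so you don't draw up any stragglers.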